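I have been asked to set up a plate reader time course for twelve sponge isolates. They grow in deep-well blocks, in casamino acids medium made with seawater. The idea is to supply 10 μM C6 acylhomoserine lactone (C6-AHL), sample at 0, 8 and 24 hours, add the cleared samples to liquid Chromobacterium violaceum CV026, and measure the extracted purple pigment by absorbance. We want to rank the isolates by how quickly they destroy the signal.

Each absorbance value comes from CV026 responding to everything I transfer, including the medium. Seawater casamino acids medium can wipe out that response after a day with no bacteria in it. All twelve curves could fall, and I would be ranking an artifact. Reading pigment by instrument does nothing to prevent this.

So I will grow the isolates as usual, spin down 0.5 mL per sample, wash once in phosphate-buffered saline (PBS), and resuspend in 0.5 mL of PBS with 10 μM C6-AHL. The clock starts then, with shaking at 30°C. Merely buffering the medium might fail, since it is unsettled whether alkalinity opens the lactone ring or something interferes with the reporter.

Every time point needs cell-free PBS wells with and without AHL, which I will try out first. I will compare samples with the AHL control of the same age, provided it still induces strong pigment and the pH is under 7.5. Promising isolates get boiled-cell controls and mass spectrometry. A flat curve cannot exclude activity, because I have discarded secreted enzymes and lowered the salt.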